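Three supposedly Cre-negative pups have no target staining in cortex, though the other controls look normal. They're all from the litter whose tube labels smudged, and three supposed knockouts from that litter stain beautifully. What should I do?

Re-genotype the whole litter, because three mismatches in each direction with smudged labels almost certainly means the tubes were swapped.

1. Take fresh DNA from the brains you stained, using spare sections or leftover tissue, since the original tubes could just repeat the error. For fixed tissue, use an FFPE extraction kit and amplicons under about 250 bp.
2. Have someone blind to the staining run Cre, flox and deleted-allele PCRs, with known positive, negative and water controls. Cortex is ideal because it shows recombination directly.
3. If the unstained pups are Cre-positive and the stained ones Cre-negative, correct the records, note why, and keep the data. Check any other samples from those pups for the same swap.
4. If the original genotypes hold, restain fresh sections from all six alongside known controls, in case slides were mixed up. A deletion band in a truly Cre-negative pup would indicate germline recombination, so check the parents.

If the fixed tissue won't amplify, Cre immunostaining or in situ hybridization can identify the animals, provided the driver is still expressed at that age. Don't reassign them from the target staining alone, as that would be circular. If you can't establish identity independently, exclude the litter.

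For next time, use solvent-resistant printed labels and freeze a spare tail piece at dissection.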